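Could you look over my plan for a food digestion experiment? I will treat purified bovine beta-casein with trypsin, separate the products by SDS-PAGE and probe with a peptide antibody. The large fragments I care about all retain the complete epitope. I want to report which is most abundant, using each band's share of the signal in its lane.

Run dilutions of one partial digest for both Coomassie staining and blotting before you rank anything. Divide each stained band's intensity by its sequence-calculated mass, then compare those fragment-to-intact ratios with the blot's. With purified junctophilin-2, fragments that stain clearly can blot faintly despite containing the entire epitope. Should casein behave similarly, your darkest band could be a minor product.

If the ratios agree, use your signal shares. If they differ, try another antibody and check it likewise. Meanwhile, compare each band only with itself between samples, and leave the fragments unranked.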